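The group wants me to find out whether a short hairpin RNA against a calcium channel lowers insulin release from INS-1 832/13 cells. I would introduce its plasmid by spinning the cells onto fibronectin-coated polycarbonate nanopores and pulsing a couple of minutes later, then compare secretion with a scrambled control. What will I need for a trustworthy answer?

A rushed experiment could say that the channel doesn't matter when the hairpin barely got in. INS-1 cells pulsed just after spinning receive very little plasmid through polycarbonate, whether it is bare or carries PVP or fibronectin. Centrifugation doesn't make up for the surface, but alumina improves delivery dramatically. I'll take PVP-coated membranes with 200 nm pores and add about 12 nm of alumina by atomic layer deposition at 90 °C. Both hairpin and control will go in through those, and I'll confirm knockdown before comparing secretion.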